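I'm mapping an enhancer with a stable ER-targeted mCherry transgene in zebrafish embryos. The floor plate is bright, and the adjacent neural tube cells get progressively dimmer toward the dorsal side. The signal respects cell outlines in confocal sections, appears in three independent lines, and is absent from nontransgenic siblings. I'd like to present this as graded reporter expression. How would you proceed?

Go ahead with that reading. In plants, such a gradient needs scrutiny because free mCherry from an ER construct can cross plasmodesmata, filling the nuclei and cytoplasm of nonexpressing neighbors. Your cells are from zebrafish, which have no plasmodesmata, and their gap junctions are far too narrow for mCherry. Image at fixed, unsaturated settings, subtract the sibling background, and plot intensity per cell against distance from the floor plate for each line. Describe the result as graded reporter expression, remembering that stable mCherry reflects earlier as well as current activity.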